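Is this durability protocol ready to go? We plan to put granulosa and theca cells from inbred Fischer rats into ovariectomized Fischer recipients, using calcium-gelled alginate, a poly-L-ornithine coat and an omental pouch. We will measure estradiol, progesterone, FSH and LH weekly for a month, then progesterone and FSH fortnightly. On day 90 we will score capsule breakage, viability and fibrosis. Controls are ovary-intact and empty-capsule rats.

Best answer: Immune mismatch is the usual concern with a long graft, but your donors and recipients share an inbred strain.

The gap is that you switch to indirect indicators just as the implant starts to age. Measurements that agree early on need not keep agreeing, because a carrier that changes in the body may impair one cell function and spare others. After your first month, progesterone, FSH and appearance have to speak for estradiol. All could pass, and you would overstate how long the implant gives full replacement.

In this very design, estradiol can decline from around day 40-60 through day 90, though it stays above untreated levels. Meanwhile progesterone is level, gonadotropins remain suppressed, and capsules come out intact with living cells and little fibrosis. It isn't universal: uncoated calcium beads under the skin can maintain estradiol for twelve weeks, and nobody knows why labs differ. You have to check your own implants.

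So keep the full weekly panel through day 90, especially over the last month. If you can, add an otherwise identical group gelled with strontium chloride, with its own empty capsules, choosing the concentration by piloting integrity, viability and secretion. Strontium may prevent the fall, though support is limited. Compare within-rat estradiol slopes after day 40 and stain early and late explants with von Kossa. Mineral and a decline confined to the calcium group would implicate the gel.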